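Can a difference be measured carefully and still fail to recur? Antibodies from rabbits given a new vaccine may look weaker than stored antibodies raised with an old one, even when assayed side by side. Yet separate batches of rabbits can differ in antibody potency after identical vaccination, and nobody knows why.

Scatter within a batch says nothing about shifts between batches, which can then pass for treatment effects. The following case applies this to computation.

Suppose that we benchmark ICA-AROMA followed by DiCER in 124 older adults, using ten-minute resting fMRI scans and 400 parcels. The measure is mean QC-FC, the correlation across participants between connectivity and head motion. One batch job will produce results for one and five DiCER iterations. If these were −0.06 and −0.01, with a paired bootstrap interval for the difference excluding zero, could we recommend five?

The comparison has many subjects but only one occasion of processing, and anything peculiar to that occasion escapes its interval. Participants correspond to individual rabbits, and the job to their batch. The apparent advantage would thus look firmer than it is, and might reverse in the next job. The resemblance is only in the design, because here the source of variation is known and cheap to resample: ICA begins from random values.

That randomness carries through to cohort averages, and DiCER compounds it by estimating regressors from whatever ICA-AROMA leaves. Five iterations can give a mean near −0.07 on one run and +0.06 on another. Before recommending either setting, keep the participants and parcels fixed and repeat the entire sequence from the ICA onward with about ten seeds. Score each repetition separately, without first averaging connectivity, and report each setting's mean and range.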